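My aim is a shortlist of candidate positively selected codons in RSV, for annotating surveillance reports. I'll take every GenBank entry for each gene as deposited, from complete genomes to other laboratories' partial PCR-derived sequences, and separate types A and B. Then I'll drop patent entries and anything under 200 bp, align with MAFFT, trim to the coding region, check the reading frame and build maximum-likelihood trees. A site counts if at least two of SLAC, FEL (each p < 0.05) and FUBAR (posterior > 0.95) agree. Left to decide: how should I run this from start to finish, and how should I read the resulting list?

The obvious reading is that codons supported by two methods are under diversifying selection. However, all three methods trust the same alignment, and deposited PCR fragments sometimes retain their primers. Those bases report the oligonucleotide, so mismatches scattered across the tree resemble repeated substitutions. In a conserved gene, a handful can make a site significant, and neither the length filter nor the frame check removes them. Passaged and engineered strains can add further misleading changes.

Before aligning, remove laboratory derivatives and repeat deposits. Mask known primer regions in the entries amplified with them, or trim roughly 30 bases from each fragment end where primers are unknown. Then align by codon, check the G duplications, mask the M2 overlap, build the trees and run the three tests. Repeat using complete clinical genomes alone, and check whether each hit's variants cluster at fragment ends or within one submission.

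Agreement on the uncleaned entries is insufficient. Annotate sites as candidates when they survive cleaning and are supported by internal sequence from independent laboratories.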